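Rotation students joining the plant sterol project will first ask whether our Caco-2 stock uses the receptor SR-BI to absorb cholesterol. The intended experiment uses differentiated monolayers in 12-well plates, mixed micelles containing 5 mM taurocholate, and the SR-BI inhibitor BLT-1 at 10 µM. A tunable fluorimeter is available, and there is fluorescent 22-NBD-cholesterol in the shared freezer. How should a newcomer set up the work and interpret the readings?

1. Order 21-methylpyrenyl-cholesterol as your main tracer. Under these Caco-2 conditions, BLT-1 lowers uptake of this pyrene probe by more than half and has no effect on NBD uptake. Using only the freezer stock would conceal the inhibition at any sample size.

2. Give each probe at 5 µM in separate wells, with inhibitor or matching solvent, so that each has its own baseline. Radiolabelled cholesterol can take the pyrene probe's place.

3. Wash with buffer containing 2 mM taurocholate to remove residual probe, then lyse in 0.5% SDS detergent. Make standards in lysate so that they match the samples. Set excitation/emission to 330/400 nm for pyrene and 470/530 nm for NBD.

4. When pyrene alone falls, test whether SR-BI knockdown reduces the inhibitor's effect. The receptor is the likely route, but the drug alone cannot prove it. Describe the result as probe uptake, since its match to native cholesterol here is unsettled.

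5. When NBD falls, check that the cells are viable and repeat without SR-BI. NBD may be usable if the fall disappears. If it remains, look for another cause.

6. When neither falls, verify the inhibitor's activity, receptor expression and the carrier. Delivery matters in PC-3 prostate cancer cells, where BLT-1 roughly halves pyrene uptake from high-density lipoprotein without altering uptake from low-density lipoprotein.

7. Before treating NBD as a marker of passive entry, test it in our stock with ezetimibe, which inhibits the transporter NPC1L1, and with knockdown of NPC1L1 or SR-BI. Different labs obtain different answers. About 50–100 µM ezetimibe can reduce its uptake in Caco-2 cells, as can SR-BI deletion in mouse macrophages, though neither demonstrates sensitivity to BLT-1.

8. Choose the replicate number last, because it depends on the tracer. Calculate it from the responsive probe's effect and variance, and run the full experiment with that probe.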